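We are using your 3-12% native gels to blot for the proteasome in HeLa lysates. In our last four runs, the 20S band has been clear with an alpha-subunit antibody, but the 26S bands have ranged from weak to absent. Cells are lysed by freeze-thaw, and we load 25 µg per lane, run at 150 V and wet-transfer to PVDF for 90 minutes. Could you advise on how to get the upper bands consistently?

The likeliest cause is 26S dissociating into 20S and 19S, which happens readily without ATP and magnesium. Lyse in 50 mM Tris pH 7.5, 5 mM MgCl2, 10% glycerol, 1 mM DTT and 2 mM fresh ATP, without added salt. Replace repeated freeze-thaw with 0.025% digitonin for ten minutes on ice, clear and load the same day. Run at 4°C with 0.5 mM ATP and 2 mM MgCl2 in the running buffer, minimizing any G-250.

The next suspect is incomplete transfer, as 90 minutes is short for complexes of up to 2.5 MDa. Soak the gel in transfer buffer with 1% SDS for ten minutes, then transfer overnight at 30 V in the cold, with at most 10% methanol. The soak also exposes alpha-subunit epitopes.

To distinguish the two, run old and new preparations side by side. Before transfer, incubate the gel in 50 µM Suc-LLVY-AMC with ATP and magnesium for 20 minutes at 37°C and view under UV. Two bright upper bands that blot poorly indicate a transfer or detection problem, while bands only in the new preparation implicate lysis.

If neither shows them, try a 4% Tris-borate native gel with ATP and magnesium, including purified 26S as a control.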